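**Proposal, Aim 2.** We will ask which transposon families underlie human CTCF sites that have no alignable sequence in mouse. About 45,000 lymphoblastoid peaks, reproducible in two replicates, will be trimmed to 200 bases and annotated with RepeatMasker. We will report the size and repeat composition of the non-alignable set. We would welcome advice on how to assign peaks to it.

**Review.** This aim takes the leftovers of a matching procedure as its object of study. Leftovers contain both the items that have no match and the items whose match the procedure overlooked. Since procedures differ in how they start and filter matches, such a set partly describes the tool that produced it.

The obvious choice here would be liftOver, whose failures include orthologous regions that its chains omit. The set would be inflated, and its repeat composition would partly reflect sites that are alignable after all. I can't predict which families would be affected. Switching wholly to another alignment would leave the same problem, since two sources can map equal shares of the peaks while missing different ones.

Please admit a peak to the set only when pairwise chains and an independently built multispecies alignment both fail. Use liftOver at minMatch 0.1 and Ensembl's mammalian EPO on matching assemblies, counting one base aligned to a mouse base as an EPO success. Tabulate peaks placed by both, by each alone and by neither. As false alignments also accumulate, confirm that shared placements agree and examine neighbouring genes for a sample of rescues. Then analyse repeats in the "neither" group, and rerun that analysis with a stricter aligned-base requirement.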